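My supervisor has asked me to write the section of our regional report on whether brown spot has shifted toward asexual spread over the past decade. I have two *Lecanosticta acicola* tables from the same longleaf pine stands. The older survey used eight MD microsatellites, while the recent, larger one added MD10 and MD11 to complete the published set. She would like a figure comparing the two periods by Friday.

I would normally compare the standardized index of association, r̄d, between periods, but I need to think about what those extra columns contain. MD11 falls within MD1 in the reference genome, and MD10 overlaps MD6. The recent survey has therefore gained no independent loci. Each added marker is inherited with its partner however freely the fungus mates, so I could plot a rise in clonality caused entirely by the panel.

How big could it be? Ten markers form 45 pairs, and two perfectly redundant pairs would contribute around 0.04 if all markers were equally variable. That is only arithmetic, and incomplete association would give less, but the larger recent sample also makes false rejection easier.

I'll cut the recent table to the original eight markers before doing anything else. Then I'll reassign genotypes, inspect the accumulation curves for a plateau, and clone-correct each period. I'll run `ia` with 999 permutations on full and corrected tables, using the corrected values for the figure. Finally, I'll retest the recent survey with MD11 and MD10 replacing their partners to see whether its interpretation holds.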